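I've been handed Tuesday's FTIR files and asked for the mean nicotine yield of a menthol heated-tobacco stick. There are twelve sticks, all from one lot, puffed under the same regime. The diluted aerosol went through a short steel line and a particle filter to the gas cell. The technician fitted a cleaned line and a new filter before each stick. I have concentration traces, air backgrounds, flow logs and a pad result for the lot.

Does position in the sequence matter? It would if these sticks had shared a sampling path. Heated-tobacco condensate can build up in tubing and filters and absorb nicotine, so each stick reads lower and later than its predecessor. Then I would keep only the opening few.

But the line and filter were changed every time. Stick twelve met as clean a path as stick one, so deposits had no chance to accumulate there between sticks. I'll use all twelve and take the ordinary average.

For each trace, I'll subtract the air background, integrate the nicotine mass concentration through the end of its tail, and multiply by the total diluted flow: Y = Q × ∫(C − background) dt. Flow and concentration need to refer to the same temperature and pressure. I'll report the mean, standard deviation and number of sticks.

I'll put the pad result alongside, since even a new filter can catch some nicotine in droplets. That checks overall recovery and gives me no reason to favour the early sticks.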